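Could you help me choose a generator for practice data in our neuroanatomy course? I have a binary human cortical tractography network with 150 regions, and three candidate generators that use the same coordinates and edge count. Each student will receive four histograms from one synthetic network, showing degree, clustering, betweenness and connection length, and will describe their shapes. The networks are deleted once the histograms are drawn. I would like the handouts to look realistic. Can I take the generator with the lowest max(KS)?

Yes, that is the right criterion for your handouts. The score causes trouble when someone reads it as evidence that particular tracts or hubs are in the right place. It is more sensitive to misplaced short connections than to misplaced long ones, even though the long ones matter more for hub identity. Your students will see only histograms, so nothing depends on which region connects to which. The four distributions are the whole product, and they are exactly what the score compares.

For each synthetic network, form the cumulative distribution of each of the four quantities. Find its greatest vertical distance from the corresponding empirical curve, and keep the largest of those four distances. That number is max(KS).

Search each generator's parameters, averaging the score over repeated runs so that a lucky draw does not decide the matter. Choose the generator and settings with the lowest average, and overlay a few of its histograms on the real ones using identical bins. Then produce one set for each student.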